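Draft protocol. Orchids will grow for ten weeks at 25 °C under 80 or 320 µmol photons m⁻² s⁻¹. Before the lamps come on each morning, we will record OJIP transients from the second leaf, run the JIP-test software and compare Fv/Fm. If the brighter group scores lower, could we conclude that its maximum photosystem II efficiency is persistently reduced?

Comments. Most readers would worry about leftover, rapidly reversible quenching, but a whole night's darkness relaxes that.

The software also builds in an untested structure, unconnected photosystems, and a wrong structure distorts estimates that rely on it. Similarly, a simple binding curve can understate a polymerase's nucleotide affinity, possibly by omitting a second binding site. Growth light probably alters connectivity, and hence the initial fluorescence slope, enough to reverse comparisons of fluxes per reaction centre. Those need testing with and without a curvature factor, 1 + C.

That error needs the slope to enter the calculation, however. Your endpoint uses only minimum and maximum fluorescence, so the usual reading holds.

1. Keep the leaves dark until the saturating pulse.
2. Calculate Fv/Fm as usual, without correction.
3. Compare groups, using plants as replicates.
4. Report a reliably lower value as a sustained reduction in maximum efficiency.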